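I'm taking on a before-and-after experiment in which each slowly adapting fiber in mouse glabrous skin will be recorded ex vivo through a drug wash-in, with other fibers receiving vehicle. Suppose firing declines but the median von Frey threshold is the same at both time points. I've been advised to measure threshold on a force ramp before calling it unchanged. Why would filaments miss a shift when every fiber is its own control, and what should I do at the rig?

Pairing removes variation between fibers, but it doesn't fill the gaps between filaments. If adjacent filaments deliver 6 and 10 mN, a threshold that moves from 7 to 9 mN scores 10 both times. Firing can fall in mouse skin-nerve recordings while the medians stay identical, and I can't read that tie as preservation.

A ramp detects threshold increases in these fibers. Its continuous force might let it see more than filaments do, or its broad tip might load the field more evenly, since threshold depends on contact area as well as loading rate. The explanation is unsettled because the methods haven't been compared directly, and a flat filament result could just reflect a weak drug. In either case, a confidence interval from the ramp will tell me how much change is still plausible.

I'll start by choosing the smallest shift I would consider meaningful. At the rig, I'll keep the skin in oxygenated buffer at 32 ± 0.5°C and pH 7.45 ± 0.05, and search for single receptive fields with a blunt glass probe. Conduction velocity will sort them into C (under 1.2 m/s), Aδ (1.2 to 10 m/s) and Aβ (over 10 m/s). Then I'll collect 2 minutes of baseline.

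For threshold, I'll use a flat, circular 0.8 mm tip and raise force under feedback from 0 to 100 mN in 10 seconds, reading off the force when the first spike appears. For firing, I'll give separate 10-second steps of 2, 5, 10, 20, 40, 100 and 150 mN, with a minute between them. Both measurements get repeated at the same spot after wash-in.

Each fiber then supplies an after-minus-before threshold change, and I'll compare those changes between drug and vehicle within each class. I'll describe the drug as selectively suprathreshold only if firing falls and the confidence interval on that comparison excludes my chosen shift.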